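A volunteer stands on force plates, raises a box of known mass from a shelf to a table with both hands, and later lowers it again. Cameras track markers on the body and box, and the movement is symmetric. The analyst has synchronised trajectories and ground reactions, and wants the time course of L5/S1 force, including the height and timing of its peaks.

A quick calculation from box mass would probably overstate the peaks, by up to about 25%, putting them too early at pickup and too late at placement. Newton's second law shows why.

Let m be box mass, a its acceleration, g the gravity vector and S the surface's supporting force. If the box exerts F on each hand, then

ma = mg + S − 2F,

so

F = −(m/2)(a − g) + S/2.

The familiar formula drops S/2. That is correct in the air, but S fades gradually at pickup and builds gradually at placement. Dropping it adds a false downward load just where spinal force tends to be greatest. The procedure follows from this.

1. Motion cannot reveal S, so measure the hand loads with six-axis handle cells while recording ground reactions. Transform forces, moments and application points into the laboratory frame using box markers. Apply them throughout the cycle and omit the box's mass, whose effect they already contain.
2. If that is impossible, locate pickup and placement on the vertical box trajectory. S may still be nonzero at first movement.
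3. Because S acts near the ends, split handling into quarters. Extract early and late peaks separately, treating outer-quarter values as provisional.
4. The measured ground reactions reflect the true load, so the model must balance any false load with an artificial vertical pelvis force. Require this residual's peak and root-mean-square to be below 5% of the peak and root-mean-square net external force, respectively. Since S acts briefly, the average may pass while the peak fails. Distrust spinal loads at spikes.
5. Since S is zero in midair, report mid-phase loads with more confidence, though not as the maximum. Call unverified transfer peaks uncertain in size and timing, and likely high.

The algebra supplies no correction factor, and findings vary among laboratories. Check with instrumented trials before applying injury limits or tuning devices.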